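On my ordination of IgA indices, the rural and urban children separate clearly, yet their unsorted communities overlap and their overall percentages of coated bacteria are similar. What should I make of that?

It suggests that the two groups carry broadly similar bacteria but coat different members with IgA. That is quite consistent, because percentage coating tells you how many cells are bound, while the indices tell you which taxa are favoured. Different exposure histories could produce this, as could strain differences that 16S cannot resolve.

Before calling it biology, I'd check four things, in this order:

- Site may be confounded with handling. Time to freezing, thawing, antibody lot and sort day can affect the fractions while barely changing the unsorted profile. Colour the ordination by these, and by purity and depth. Separation among children processed together argues against a laboratory batch effect, though collection differences could remain.
- Rare taxa may be driving it. Ratios magnify low counts, and sorted fractions are vulnerable to contamination. Check the blanks, keep taxa well detected in at least half of each group, and try a couple of pseudocounts. Avoid scoring absent taxa as zero, which makes absence look like neutral coating.
- Unequal depth between a child's two fractions can shift indices even after rarefying, possibly because the shallower library loses rare taxa. Calculate this imbalance as log2(IgA+ reads / IgA- reads), using totals before rarefaction, and plot it by group. If the groups barely overlap, adjustment cannot separate it from site, so resequence to comparable depths or report the comparison as confounded.
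- The ordinations may not be comparable. Bray-Curtis emphasises abundant taxa, whereas log ratios give rare ones much more weight. Repeat the unsorted analysis using centred log ratios of the same taxa, and look beyond the first two axes.

If the separation survives, test it by PERMANOVA on Euclidean distances between index profiles, accounting for age, breastfeeding and batch, and check for unequal dispersion. Then identify the responsible taxa using individual models with FDR correction, and plot each one's index against its unsorted abundance. Run both analyses with and without depth imbalance as a covariate, and distrust effects that vanish on adjustment. Taxa that are equally abundant in both groups but differently coated are your strongest evidence.

If site and batch coincide completely, statistics cannot separate them, so re-sort six to eight children per group together from frozen aliquots. If that holds up, you can report different IgA coating patterns. To learn whether the antibodies or the bacteria differ, test faecal IgA from both groups, at matched concentrations, against the same isolates.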